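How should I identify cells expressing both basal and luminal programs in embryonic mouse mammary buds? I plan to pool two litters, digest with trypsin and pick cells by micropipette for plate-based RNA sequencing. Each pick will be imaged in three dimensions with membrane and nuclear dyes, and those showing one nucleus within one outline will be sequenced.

Mixed signals from a dismantled tissue raise the possibility that a group is posing as an individual. Overactive fly synapses offer an example, where apparent single-vesicle events are probably several vesicles releasing together. In droplet sequencing of epithelia, lingering attachments probably account for doublet estimates nearing 30%, which is why mixed clusters there get tested against a synthetic blend of their parents.

For that to happen, though, a second cell has to enter the library unseen. Your imaging establishes that each library starts from one cell, so there is no attached partner to supply the other program.

Go ahead in the standard way. Apply routine quality filters, normalize, cluster, and score each cell for basal and luminal gene sets. Report those high in both as co-expressing cells, which are expected in embryonic tissue.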